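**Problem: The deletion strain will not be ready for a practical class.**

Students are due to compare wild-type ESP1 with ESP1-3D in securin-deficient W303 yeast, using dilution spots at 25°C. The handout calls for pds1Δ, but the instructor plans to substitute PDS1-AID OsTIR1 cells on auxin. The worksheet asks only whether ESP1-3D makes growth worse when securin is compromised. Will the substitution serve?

**Solution:** Yes. Swapping these backgrounds causes trouble when growth is used to call an allele more or less active. Depleted cells have excess separase activity, and esp1-3A helps them even though it harms the deletion, so treating them as nulls can reverse that call.

This worksheet asks only about a harmful interaction with ESP1-3D, which appears in both backgrounds. Use the degron strain, have students spot the wild-type and ESP1-3D versions with and without auxin, and score the added growth defect as usual.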